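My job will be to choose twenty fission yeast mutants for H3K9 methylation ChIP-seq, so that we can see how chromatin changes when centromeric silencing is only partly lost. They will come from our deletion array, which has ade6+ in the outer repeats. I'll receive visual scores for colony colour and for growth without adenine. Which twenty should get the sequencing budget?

Pink strains are tempting, but intermediate growers are richer in known silencing genes, so they are the better bet for expensive sequencing. Colour only keeps pace for strong defects. I'll take the top two of four growth classes, then check that readout and boundary using known genes divided by strains in each class of both scores, looking for mild mutants too. Unless colour proves better, those strains go to RT-qPCR of native centromeric transcripts, which about half the unannotated ones will fail. I'll pick my twenty from the confirmed, partly derepressed mutants.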